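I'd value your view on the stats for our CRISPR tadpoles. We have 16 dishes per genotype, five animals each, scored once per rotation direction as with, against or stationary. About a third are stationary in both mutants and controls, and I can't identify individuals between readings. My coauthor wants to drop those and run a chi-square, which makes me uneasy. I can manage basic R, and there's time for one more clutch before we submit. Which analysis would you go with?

I'd use the dish as the unit and analyze two outcomes. A pooled chi-square treats dishmates and repeat readings as independent, which can overstate significance. You don't need individual identities.

1. Sum both directions to give one row per dish, with ten observations split into with, against and stationary.

2. Test direction among movers using glm(cbind(n_with, n_against) ~ genotype, family = quasibinomial, data = d). The quasibinomial allows for extra variation from shared dishes and repeat scoring.

3. Test activity using the same model with cbind(n_with + n_against, n_stationary) as the response. Your coauthor's exclusion is reasonable for the direction question, provided you report this alongside it.

If you have several clutches, add clutch as a fixed effect in both models. Get p-values from drop1(fit, test = "F"), and use emmeans with type = "response" for proportions and confidence intervals. Plot every dish, marking chance at 50% for direction.

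A Welch t-test on dish proportions is a good simpler alternative if the number of movers is similar across dishes. If your planned outcome was following among all animals, report that too.

I'd use the extra clutch if you currently have only one or two, especially with F0 animals, because replication across clutches is more convincing than extra dishes. Fix the analysis beforehand, score blind, and include the result whichever way it goes.

If you don't already, withhold food from both genotypes for about 24 hours before that test. Well-fed tadpoles often stay still, so you may get more movers to score. Report the change, and check that the genotype effect looks similar before pooling clutches.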